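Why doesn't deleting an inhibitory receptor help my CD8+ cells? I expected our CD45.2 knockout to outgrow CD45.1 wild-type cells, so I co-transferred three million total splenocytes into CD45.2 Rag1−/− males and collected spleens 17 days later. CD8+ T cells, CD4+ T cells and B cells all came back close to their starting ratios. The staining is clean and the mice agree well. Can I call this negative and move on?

Not yet, because a draw among CD8+ cells may hide an advantage. In such recipients, normal CD45.2 CD8+ cells can finish at a half to a tenth of their CD45.1 competitors. Your deletion could be making up that ground. CD4+ and B cells escape this handicap, so their balance tells you nothing about it. For the same reason, a CD8-only loss would not have proved a defect.

To find out, repeat the transfer with a parallel group receiving wild-type CD45.2 cells, ideally from your knockout's littermates. Use the same CD45.1 preparation, host stock, sex, dose and collection day, and run this group in every experiment. Adding only knockout recipients would just measure the same ambiguous number more precisely.

Record CD45.2/CD45.1 within each lineage before injection and at collection. Score each mouse as L = log2(collection ratio/injection ratio), then calculate:

gene effect = average knockout L − average wild-type L.

Get the confidence interval from a model that includes experiment as a block. The subtraction assumes that marker and gene effects multiply. If your controls were to sit at −2 and your knockouts at 0, for instance, the deletion would confer a fourfold advantage. If both sat at 0 with a narrow interval, your negative reading would stand.

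Base both the baseline and your mouse numbers on your own controls. The handicap varies considerably, and it is documented only in spleen, at one time, by one lab. Nobody should assume that other hosts abolish it.

Should an advantage emerge, check that it stays with the knockout when the markers are reversed. Alternatively, give identically marked knockout and wild-type cells to separate recipients, accepting that effects needing competition may vanish. Add absolute counts, proliferation and death measurements before calling it faster growth.

Meanwhile, record no detectable effect in this assay for CD4+ and B cells, and note that the CD8+ comparison is confounded with congenic background.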